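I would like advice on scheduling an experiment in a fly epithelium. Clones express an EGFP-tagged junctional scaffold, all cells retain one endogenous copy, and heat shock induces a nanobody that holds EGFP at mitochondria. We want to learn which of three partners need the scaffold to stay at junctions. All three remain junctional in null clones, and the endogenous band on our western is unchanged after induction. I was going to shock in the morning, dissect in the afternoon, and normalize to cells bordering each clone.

Move your first dissection to the end of the shock. Abrupt sequestration can dismantle complexes even with endogenous scaffold present, yet a freed partner may regain the membrane in about an hour. The null clones do not exclude this, possibly because they have adapted.

1. Induce at 38°C for 90 to 120 minutes, never longer for pupae. Fix at once and then hourly. Run heat-only, nanobody-without-target and uninduced controls.
2. Treat bordering cells as potentially affected, since release can spread beyond a clone, sometimes in one direction. Place a constant-size circle in the cytoplasm of each successive cell on each side, avoiding membranes. Average per animal and normalize where the profile reaches baseline.
3. Stain for the scaffold's location. Your western shows only that the endogenous protein is still there.
4. Score polarity separately from membrane association, since a returning partner may be patchy and unpolarized.
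5. Confirm any release by inducible protease cleavage, and check that total partner levels, E-cadherin and the cytoskeleton are unchanged.

Dominance is established only for Dishevelled in the wing, so also try two endogenous copies, which might buffer better.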